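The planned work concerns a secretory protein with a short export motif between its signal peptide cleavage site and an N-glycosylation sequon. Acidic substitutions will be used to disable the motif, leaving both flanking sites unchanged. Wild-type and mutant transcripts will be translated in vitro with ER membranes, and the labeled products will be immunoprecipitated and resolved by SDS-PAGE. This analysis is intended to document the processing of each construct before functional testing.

Glycosylation will be measured directly, because acidic residues in this position can prevent it despite an intact sequon and normal cleavage. Wild type can be glycosylated even with a functional receptor-binding motif alongside. Glycan loss is inconsistent across mutants and laboratories, so neither outcome will be assumed.

**Standards.** The acceptor asparagine will be replaced with glutamine alone, with the motif mutation, and with a cleavage-blocking mutation. All constructs will share one extended gel run.

**Eligible bands.** Samples will be compared with and without proteinase K. Only protected species will be interpreted, since untranslocated precursor in immunoprecipitates can mimic glycoprotein.

**Assignment.** Comigration of mutant, double mutant and glycan-free standard, about 2–3 kDa beneath wild type, will indicate cleavage without glycosylation. Migration above the double mutant will indicate a glycan. Any mismatch between the cleavable standards will be assessed against the uncleaved one. Endo H sensitivity will verify each glycan assignment.

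**Follow-up.** If the glycan is absent, we will confirm binding and secretion of the glycan-free standard, then test the motif in that background.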